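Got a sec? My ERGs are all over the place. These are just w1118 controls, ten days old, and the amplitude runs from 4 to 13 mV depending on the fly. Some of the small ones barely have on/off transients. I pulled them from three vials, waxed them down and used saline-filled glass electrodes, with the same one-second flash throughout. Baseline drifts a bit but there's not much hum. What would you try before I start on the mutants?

My first bet is electrode contact or damage during mounting. Healthy w1118 flies should give roughly 10 mV or more with clear transients, and small responses with drift point to the prep. I'd try these in order:

1. Fix the contacts. Rechloride both wires, use fresh saline and clear any bubbles. Put the recording tip at the centre of the eye, just touching or barely through the cornea, and keep the reference in the same place in the thorax.
2. Mount more gently. Heat and anaesthesia can both knock out transients. Use minimal low-melting wax, clear of the eyes and spiracles, chill briefly instead of using CO2, and allow 10 to 15 minutes for recovery.
3. Standardise the light. Dark-adapt for five minutes after placing the electrodes, fix the source's distance and angle, and leave 20 to 30 seconds between flashes. Use orange light if you can, since bright blue leaves white eyes depolarised.

To tell these apart, reseat both electrodes on a poor responder and dark-adapt again. If the amplitude jumps, it was contact. If it stays small, try a few flies held unwaxed in cut pipette tips. Should the poor ones all come from one vial, start a fresh culture.

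I'd move on once ten consecutive same-sex controls show transients and fall within about 20% of their mean, then interleave controls and mutants in every session.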